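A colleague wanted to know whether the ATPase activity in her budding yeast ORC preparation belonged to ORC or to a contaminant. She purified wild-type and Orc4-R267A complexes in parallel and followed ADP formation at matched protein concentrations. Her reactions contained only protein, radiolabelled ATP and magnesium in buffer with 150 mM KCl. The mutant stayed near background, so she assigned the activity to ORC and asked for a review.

Her reading is sound. R267A misleads when an experiment assumes that it binds origins normally, since it loses ATP-stimulated DNA binding in gel shifts with high salt and competitor. Such experiments call for wild-type ORC with ATPγS. Her reactions contained no DNA, so origin occupancy could not affect the comparison. She needed only a complex unable to hydrolyse ATP, and a contaminant shared by both preparations would have remained active. She should subtract the protein-free blank, fit the initial slope, divide by the ORC concentration and report the rate as planned.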